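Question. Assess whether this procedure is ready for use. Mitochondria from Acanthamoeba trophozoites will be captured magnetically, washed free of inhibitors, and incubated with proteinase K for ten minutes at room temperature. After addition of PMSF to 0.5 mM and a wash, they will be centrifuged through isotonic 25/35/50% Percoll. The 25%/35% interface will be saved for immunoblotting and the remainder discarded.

Model answer. The procedure makes an irreversible choice of fraction on the assumption that an enzyme which removes little mass leaves density alone. That assumption fails when the molecules removed were holding something else in place. Losing a buoyant attachment leaves an object smaller but denser.

The likely attachments here are light membrane pieces from other organelles, although their role is an interpretation. Once rid of them, the mitochondria would lie in the part of the tube marked for disposal. A faint blot might then be blamed on poor capture or excessive digestion. Nor would shedding magnetic beads compensate, since beads don't determine which interface is reached.

The collection step needs rewriting, because proteinase K-treated Acanthamoeba mitochondria gather intact at 35%/50%. The upper interface is where untreated ones belong. Reserve some undigested material for a parallel gradient, and spin both at about 42,000 g for an hour in the cold. Withdraw roughly 2 mL from the treated sample's lower interface by side puncture. Retain its upper interface too, until marker blots have confirmed where the mitochondria are.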